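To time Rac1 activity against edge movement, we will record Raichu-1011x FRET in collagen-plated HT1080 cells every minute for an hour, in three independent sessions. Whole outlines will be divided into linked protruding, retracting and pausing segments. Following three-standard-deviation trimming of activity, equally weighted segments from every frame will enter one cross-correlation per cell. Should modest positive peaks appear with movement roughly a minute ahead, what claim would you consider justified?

Let's draw movement on one line and FRET beneath it. A positive peak means that advance goes with higher activity and retreat with lower activity, and ours has the activity trace following by one frame. Before interpreting that order, we should see what else could shift it.

First comes the clock. We calculate movement between two images, but measure activity in one. Assigning displacement to the earlier image makes movement look half a minute earlier than its true midpoint, and the sensor's response time adds some delay. Together these could be a substantial part of a one-minute lag. We should use midpoint timing and treat the remaining delay as approximate.

Next, a newly extended edge is thin and dim, so background error or channel misregistration could change its ratio just after it moves. Trimming at three standard deviations would leave such a systematic bias intact. Ratioing does cancel most of the thickness effect, and the remaining error should be concentrated in the dimmest boundary pixels. If the peak survives dropping those pixels and varying the background slightly, this is an unlikely explanation.

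Finally, we are pooling the whole outline, with small segments counting as much as large ones. Pausing segments will probably dilute the correlation, and retraction could contribute as much as protrusion. That limits how specifically we describe the result, but gives us little reason to expect a reversed order.

If the peaks recur across cells and sessions, we can claim that local Rac1 reporter activity is modestly, positively associated with edge movement and follows it on average by about one frame, near our resolution limit. That fits Rac1 responding to or sustaining movement. It neither proves feedback nor excludes a role in initiation, which would take faster imaging and an acute perturbation to examine.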